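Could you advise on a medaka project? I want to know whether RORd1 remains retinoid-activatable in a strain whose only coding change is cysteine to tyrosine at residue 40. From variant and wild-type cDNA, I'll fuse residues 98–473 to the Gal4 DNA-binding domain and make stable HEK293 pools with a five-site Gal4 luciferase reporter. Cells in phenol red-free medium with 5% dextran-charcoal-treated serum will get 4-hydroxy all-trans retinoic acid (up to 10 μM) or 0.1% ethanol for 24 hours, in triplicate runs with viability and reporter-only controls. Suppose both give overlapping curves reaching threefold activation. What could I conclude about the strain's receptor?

If I imagine this giving the wrong answer despite clean controls, where would it have happened? The Gal4 fusion might create an artificial response, but ligand-binding domains are fairly modular, and I see little reason for Gal4 to invent retinoid sensitivity. That seems a minor worry.

The cloning boundaries matter much more. The strain differs at residue 40, and I would be keeping only residues 98–473. Both cDNAs therefore yield exactly the same fusion protein. Overlapping curves are expected whatever the mutation does, and neither viability nor reporter-only controls could reveal that.

Could the omitted change matter? Residue 40 probably lies in the zinc-finger DNA-binding domain. If this cysteine coordinates zinc, tyrosine would very likely destroy DNA binding, leaving a receptor that might bind retinoid yet activate no target genes.

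I could conclude only that the shared hinge and ligand-binding region supports about threefold activation in this assay. Whether the strain's receptor remains activatable is untested. I would align residue 40 against the conserved zinc-finger cysteines, then compare full-length variant and wild-type receptors on a ROR response element reporter, checking expression and nuclear localisation, ideally alongside retinoid-induced target genes in the fish.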